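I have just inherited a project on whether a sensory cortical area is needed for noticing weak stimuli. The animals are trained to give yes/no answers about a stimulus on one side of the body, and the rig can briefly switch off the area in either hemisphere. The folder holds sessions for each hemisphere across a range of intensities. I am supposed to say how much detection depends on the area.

What would fewer "yes" answers actually tell me? The animal might sense less, or it might lean toward "no". Contralateral silencing can cause that lean, and ipsilateral silencing can cause the reverse. If I use one as the control for the other, I credit both leans to sensation.

I'll look at the blank trials first, since false alarms moving in opposite directions would point to imbalance. Still, modeling these files won't be enough, because one-sided data can hide a slight sensitivity loss.

I need fresh sessions mixing contralateral, ipsilateral, bilateral and unsilenced trials at all intensities, zero included. I'll record to make sure each site is suppressed equally well alone and paired. Then I'll fit logistic curves and compare intercepts (bias) and slopes (sensitivity) with the unsilenced curve.

Not every lab sees the same pattern, so I must find out whether the intercept and false-alarm shifts really disappear with both sides off. If they do, I'll report the bilateral slope loss. I should budget enough animals for an effect well below the one-sided deficit.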